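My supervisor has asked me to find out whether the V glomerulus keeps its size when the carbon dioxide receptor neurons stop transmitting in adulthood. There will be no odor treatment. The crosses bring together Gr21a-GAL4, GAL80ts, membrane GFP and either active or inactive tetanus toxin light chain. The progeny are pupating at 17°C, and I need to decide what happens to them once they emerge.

What would a smaller glomerulus mean? After a week at 30°C from eclosion, it could simply mean toxin-injured axons, since youth and high expression both favor damage. My inactive control cannot settle that, because only active toxin causes either injury or silencing. I need to get by with as little toxin as possible.

The adults can therefore stay at 17°C for roughly eight more days. Then both genotypes get four days at just 27.5°C, with dissection near day 12.

Those settings come from limited experience in a single receptor class and may leave some injury. I'll try a few neighboring ages, temperatures and durations, checking blind for beaded, broken or missing axons before tracing anything. If I find them, I'll wait longer or induce less. I also need projection neuron recordings during carbon dioxide pulses, so I can pick the gentlest treatment that still stops transmission.

I'll compare raw volumes, as normalizing within genotype would remove the difference I'm after. My conclusion will cover mature adults only, and won't single out acetylcholine, since peptide release may be blocked too.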